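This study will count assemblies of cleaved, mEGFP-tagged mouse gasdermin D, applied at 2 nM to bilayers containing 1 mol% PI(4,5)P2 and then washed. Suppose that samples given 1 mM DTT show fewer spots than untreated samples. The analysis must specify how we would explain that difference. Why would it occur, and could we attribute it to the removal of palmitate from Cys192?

Millimolar reductant lowers spot density in this system, but the cause is unsettled. It may disturb short-lived thiol interactions or break disulfides formed in air. We will not attribute it to palmitate removal, since protein purified in DTT still tests as acylated and C192A reaches normal density. Because laboratories report differing outcomes, we will verify the loss on pH-matched halves of one cleaved batch and report it without assigning a mechanism. The primary analysis will use samples diluted and incubated without reductant, with density calculated before oligomer size.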